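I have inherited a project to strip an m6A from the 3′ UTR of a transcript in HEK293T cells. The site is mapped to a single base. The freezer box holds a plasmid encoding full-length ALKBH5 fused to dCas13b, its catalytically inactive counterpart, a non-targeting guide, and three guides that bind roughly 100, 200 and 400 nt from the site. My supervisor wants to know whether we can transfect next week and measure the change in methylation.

Rejecting these guides because none covers the site would be a mistake, and it would cost us a needless round of cloning. Covering the adenosine matters when dLwaCas13a carries just the ALKBH5 catalytic domain on a short linker. That editor can fail from a few nucleotides away, perhaps because the isolated domain holds RNA weakly.

Our plasmid encodes the full-length enzyme on dCas13b. It is reported to act at distances up to about 3 kb, so all three guides are sensible candidates. I will use them as they are.

I will transfect each with the active editor, and include the inactive fusion and non-targeting controls. Then I will measure the site by SELECT, an elongation and ligation qPCR assay. I will calculate 2^(−ΔΔCt), normalising to an unmethylated position on the same RNA and to the non-targeting sample, and keep the guide giving the most product, which means the least methylation. Given the long reach, I will also check other mapped sites on this transcript. We can start next week.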